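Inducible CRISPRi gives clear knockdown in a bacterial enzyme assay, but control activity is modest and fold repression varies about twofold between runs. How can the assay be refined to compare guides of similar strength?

I would first raise the control signal, then compare guides by residual activity against shared references in each run. With modest starting activity, repressed samples sit near background, where small errors swing the ratio. For example, 2% versus 4% remaining is 50-fold versus 25-fold repression.

Check your existing raw values first. If the knockdowns are close to the blank, detection is the limit. If they are well above it and shift together between runs, suspect growth or induction.

- Increase the signal with two to four times more cells, a longer reaction or a fluorogenic substrate. Keep substrate saturating and confirm linearity with a dilution series. For a reporter construct, a stronger promoter also helps, provided the guide sites are preserved.
- If you use pBAD and target a carbon-utilization gene, the usual 0.2% arabinose can itself lower control activity, probably through catabolite repression. Try the control and a strong guide without it, since leaky dCas9 expression may be enough. If control activity rises and knockdown holds, omit it. If knockdown is weak, titrate up from very low doses that preserve control activity.
- Measure true background with a strain lacking the enzyme. Use kinetic slopes normalized to OD, and subtract that strain's rate.
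- Standardize the cultures by diluting fresh overnights at least 1:200 into one batch of medium with any inducer needed and harvesting at the same mid-log density. Allow six or more doublings, since preexisting stable enzyme can still contribute about 6% after four.
- Weaken repression if all the guides bottom out. Titrate dCas9 until a reference guide leaves 20 to 40% activity. Low arabinose can give mixed on and off cells, so with pBAD, a weaker ribosome binding site is safer, at full induction only if arabinose leaves control activity intact.
- Run the guides side by side, using three independent colonies on each of three days, with a non-targeting control and two reference guides on every plate.

Analyze log activity with day as a blocking factor, which removes shifts shared by a whole run, and report differences with confidence intervals. If sensitivity remains limiting, switch to RT-qPCR or a luciferase fusion. Guides that still cannot be separated are best treated as equivalent, so choose between them on growth effects and predicted off-targets.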